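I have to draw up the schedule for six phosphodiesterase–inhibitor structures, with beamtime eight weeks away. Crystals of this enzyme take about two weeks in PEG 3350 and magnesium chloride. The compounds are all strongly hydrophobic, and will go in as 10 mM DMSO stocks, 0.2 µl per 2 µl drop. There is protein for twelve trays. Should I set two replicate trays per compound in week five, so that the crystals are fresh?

Replicates protect me against chance, but all of these share one step, in which a solute loses most of the solvent that keeps it dissolved. If the resulting mixture can't hold it, it will come out every time, and repetition won't help.

Each of my drops would start with about 0.9 mM inhibitor and just 9% DMSO. I could be overestimating the yield of all twelve trays at once, and reach week seven with no crystals, no protein and no time for another round.

A kinase inhibitor can be fully soluble in DMSO and still ruin a PEG/salt drop by precipitating, with crystals becoming possible when the stock solvent changes. For my enzyme and compounds that's only a suspicion, so the schedule needs an early test.

In week one, I'll get some of each compound dry and make second stocks at 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0. Any benefit probably comes from micelles, which might also reduce the free inhibitor. Two trays will compare the solvents at 0.2 µl per 2 µl drop. Protein-free drops should reveal insoluble compounds, and ligand-free drops should show whether the enzyme objects to either vehicle. In week three I'll choose a solvent for each compound, and only then allocate the remaining ten trays for week five.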